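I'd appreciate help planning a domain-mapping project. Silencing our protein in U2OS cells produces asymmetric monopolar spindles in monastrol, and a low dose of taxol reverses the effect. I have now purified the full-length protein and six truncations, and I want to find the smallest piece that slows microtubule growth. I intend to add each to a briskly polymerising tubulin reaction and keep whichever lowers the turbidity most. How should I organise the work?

Find out which activity you are mapping first. Your selection assumes an inhibitor, yet silencing an assembly-promoting protein can also cause asymmetry that taxol reverses. If yours is one, you would discard the active fragments, and an already brisk reaction could hide their stimulation.

1. Confirm the starting observation using 70 µM monastrol for three hours, plus or minus 2 nM taxol. Take it as a reason to study microtubule dynamics, with either direction still possible.

2. Give silenced and control cells an hour on ice, then warm medium. Fix at time zero and through recovery, and obtain prometaphase spindle volumes from z-stacks. Slower rebuilding points towards a positive role. The zero sample exposes differences in polymer that withstood the cold.

3. Try full-length protein at 1 µM with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, picking conditions where buffer and BSA traces remain flat at 340 nm. Look for filaments under the microscope, as clumps and bundles raise turbidity too. Run your brisk reaction alongside to reveal inhibition.

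4. Let 12 µM tubulin polymerise for an hour, taxol-free, with a protein titration reaching roughly 5 µM. After 30 minutes of chilling and a cold spin, calculate pellet/(pellet + supernatant). Values above the buffer control indicate stabilisation.

5. Choose the fragment screen once the cell and tube results match. For a promoter, seek the smallest piece that induces assembly or protects against cold. For an inhibitor, use your original design. If the results conflict, leave the role unassigned.

6. Track mitotic EB3 comets before saying that any domain changes plus-end speed, since turbidity blends nucleation, elongation and stability.

Your first guess may still be right. The evidence for such reversals is slight and other labs' experience is mixed, so check with the full-length protein before using up the truncations.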